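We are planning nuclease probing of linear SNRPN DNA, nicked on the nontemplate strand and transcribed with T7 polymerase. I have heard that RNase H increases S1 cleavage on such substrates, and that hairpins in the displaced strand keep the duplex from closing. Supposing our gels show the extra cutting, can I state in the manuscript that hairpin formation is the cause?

You can present it as the leading explanation, but stating it as fact would go too far. Folding would account well for the forks that atomic force microscopy shows after RNase H alone. Your gel, though, would look the same if S1 simply ate the loose flap and left the template without a partner.

What you can write firmly is that the hybrid protects the template, and that removing RNA in the presence of S1 allows the molecule to be cut. This gives a discrete fragment running from the upstream end to the nick, plus a smear from the downstream portion.

Support that with nicked and intact DNA, with and without transcription, each exposed to neither nuclease, either one and the pair. Keep S1 at a level that scarcely touches untranscribed, nicked DNA, and show separately that the S9.6 supershift disappears.

If those controls agree, write: "RNase H exposed the template strand to S1. We favour self-pairing of the displaced strand as the obstacle to reannealing, although flap digestion could also produce this cleavage."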